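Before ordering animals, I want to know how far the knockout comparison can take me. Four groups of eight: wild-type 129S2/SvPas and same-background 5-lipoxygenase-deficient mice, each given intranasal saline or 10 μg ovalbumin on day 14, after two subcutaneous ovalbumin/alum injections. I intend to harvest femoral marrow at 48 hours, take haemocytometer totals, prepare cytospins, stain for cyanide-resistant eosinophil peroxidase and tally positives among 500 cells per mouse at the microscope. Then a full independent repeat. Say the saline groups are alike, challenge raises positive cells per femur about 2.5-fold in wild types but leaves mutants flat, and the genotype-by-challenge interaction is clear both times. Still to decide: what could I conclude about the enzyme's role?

Your comparison depends on a positive cell meaning the same thing in both genotypes, so I would first ask whether mutant eosinophils could be undercounted. Cyanide-resistant peroxidase staining depends on a granule enzyme and needs no leukotriene synthesis. A constant staining difference would also cancel in each genotype's fold change. To hide the response, the stain would have to miss about 60% of eosinophils in challenged mutants while working normally in their saline controls, which is implausible. Using totals per femur also protects you against shifts in other lineages distorting the percentage.

A second possibility is that mutants make the extra eosinophils but export them faster. Export would have to offset the whole increase in both experiments, and losing leukotrienes would more likely reduce recruitment to tissues. I would not expect this to explain the result, although your endpoint remains the number present at 48 hours, rather than a production rate.

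The difference that does not necessarily cancel is immunisation history. The mutants lack the enzyme during sensitisation as well as challenge, and leukotrienes can influence priming. Matching saline groups show similar baseline marrow counts, but do not prove equal ovalbumin-specific immunity. That limits where you can place the enzyme's action, without undermining the requirement for it.

With a matched background and a repeated interaction, you could conclude that 5-lipoxygenase is required for the challenge-induced rise in marrow eosinophils at 48 hours in this model, while being dispensable for maintaining their numbers in sensitised, unchallenged mice. The design is worth running as it stands. It would not identify the responsible product or cell, or show that the enzyme acts within marrow. Saving serum for ovalbumin-specific antibodies, and later giving wild types an inhibitor only around challenge, would help separate priming from the challenge response.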